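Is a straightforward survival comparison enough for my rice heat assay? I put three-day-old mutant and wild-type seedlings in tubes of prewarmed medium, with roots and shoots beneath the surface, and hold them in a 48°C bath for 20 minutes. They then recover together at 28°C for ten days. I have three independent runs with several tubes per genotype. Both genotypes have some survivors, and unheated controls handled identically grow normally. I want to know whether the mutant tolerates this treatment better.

Yes, compare survival as you planned.

Rice survival assays need more care when seedlings spend days with their leaves in hot air. Transpiration can then outrun root uptake, even in hydroponics, and a line can appear heat tolerant because it retains water. That situation calls for testing at moderate and near-saturated humidity.

Your shoots are underwater throughout the heating, so they cannot lose water to the air. A second humidity would tell you nothing about this exposure.

Tabulate living and dead seedlings for each tube. Fit a binomial model with genotype and run as factors, allowing for extra variation between tubes, since seedlings sharing a tube are not fully independent. Report the survival difference or odds ratio with its confidence interval, and plot each run so readers can judge consistency. Include the unheated controls, which show that handling and immersion alone were harmless.

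Assuming equal volumes and mixed positions in the bath, a consistent advantage supports saying that the mutant better tolerates this acute heat shock.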